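Finding out how well a drink rehydrates an athlete seems simple: subtract the urine passed from the fluid swallowed. Yet concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel, and water lost in stool is scored as retained. Whatever the bookkeeping omits ends up under the name given to the remainder.

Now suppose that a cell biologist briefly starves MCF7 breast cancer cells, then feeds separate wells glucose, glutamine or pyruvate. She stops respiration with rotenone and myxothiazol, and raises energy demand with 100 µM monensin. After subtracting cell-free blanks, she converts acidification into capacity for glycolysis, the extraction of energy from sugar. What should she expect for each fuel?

Hers is also a remainder, and it will absorb anything overlooked. She has dealt with respiratory acid as the physiologist deals with urine, but any counterpart of stool water will be called glycolysis, making cells look more adaptable than they are.

Theory predicts zero without sugar. In practice, on limited evidence, she should plan for 15–18% of the glucose value, probably from overestimated acidification or an unidentified acid. She should measure this floor in her glutamine and pyruvate wells, with identical starvation, injections and timing, and label it apparent capacity. Stool can be weighed and deducted, but her floor may change when glucose is present. She should therefore calculate capacities both with and without it, and claim only what both versions support.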